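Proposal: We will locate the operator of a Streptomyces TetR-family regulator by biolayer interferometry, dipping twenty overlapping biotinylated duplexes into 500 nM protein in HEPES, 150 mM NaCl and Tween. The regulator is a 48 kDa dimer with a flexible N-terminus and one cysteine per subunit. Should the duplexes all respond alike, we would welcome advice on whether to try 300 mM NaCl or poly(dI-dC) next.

Review: Both fallbacks assume that you know what is binding. Yet the signal grows with the amount of material on the tip, and this protein has a means of attaching to itself. In any such assay, clusters can produce so much signal everywhere that the preferred target disappears among the rest.

The attachment point here is the cysteine, unprotected in this buffer. In SPR, an oxidized MarR repressor with one per monomer can respond strongly to every probe, probably through disulfide-linked multimers, and show its specific sites only when reduced. For a TetR protein on another instrument this is only a suspicion. If it holds, salt or competitor would leave the links intact and might suppress real binding too.

Please include fresh 1 mM DTT in the baseline, sample and dissociation wells from the first screen. If responses are uniform, test oxidation ahead of dilution or either fallback. Compare pre-reduced protein in DTT with untreated protein without it, and look by nonreducing SDS-PAGE for larger species that reductant removes. A collapse to a few duplexes would support oxidation. If reduction changes nothing, move on to electrostatic binding, aggregation and surface binding.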